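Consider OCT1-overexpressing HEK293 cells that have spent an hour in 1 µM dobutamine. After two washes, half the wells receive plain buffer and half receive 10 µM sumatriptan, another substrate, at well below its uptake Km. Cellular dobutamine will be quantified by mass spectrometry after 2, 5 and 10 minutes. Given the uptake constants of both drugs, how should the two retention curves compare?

Most people would calculate sumatriptan's occupancy, S/(Km + S), obtain under 20%, and predict slightly faster exchange. Yet dobutamine leaves by binding the inner face, which that expression does not describe.

Sumatriptan enters at J = Vmax × S/(Km + S). With cell water volume V, its internal concentration is at most Jt/V. Illustrative values of 300 pmol/min/mg and 6 µL/mg allow 50 µM after one minute. Blockade from inside is therefore plausible, though unproven, even without any inhibition of uptake.

If each group loses probe as A(t) = A₀ × exp(−kt), equal loading gives the treated-to-buffer ratio R:

ln R = (k_buffer − k_treated) × t.

Slower export makes R exceed one. Here, expect roughly twice the retention by two minutes, persisting through ten. Since treated cells cannot exceed their initial load, controls must lose at least half within two minutes. A plateau in R also means this constant-rate model needs replacing.

Therefore, measure R directly, adding time-zero, sub-minute and empty-vector samples. The estimate has a narrow basis, and other pairs may stimulate efflux or not interact.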